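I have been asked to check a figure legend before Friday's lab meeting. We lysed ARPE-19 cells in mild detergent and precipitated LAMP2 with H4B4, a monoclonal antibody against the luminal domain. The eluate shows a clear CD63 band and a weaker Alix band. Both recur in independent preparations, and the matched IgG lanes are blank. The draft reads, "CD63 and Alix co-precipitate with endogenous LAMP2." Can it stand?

Seeing CD63 and Alix beside LAMP2 makes me ask whether we are crediting them to a particular splice form. That can go wrong with tail antibodies. The nominally LAMP2B-specific ab18529 also brings down substantial LAMP2A, which associates with both proteins, so faint bands in its eluate may belong to LAMP2A. For a LAMP2B claim, I would want a LAMP2A blot of the eluate and a repeat in LAMP2A-knockout cells.

Here, though, H4B4 binds the luminal domain that all three isoforms share, and the legend speaks only of LAMP2. We meant to collect the whole pool. Even if LAMP2A carried every bit of the CD63 and Alix, the sentence would still be true, so isoform controls are unnecessary.

The ordinary standards apply. The bands are reproducible and absent from the IgG control, and "co-precipitate" does not imply direct binding. I will check that the input and recovered LAMP2 are shown, add the antibody clone and lysis conditions to the legend, and approve the sentence as written.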